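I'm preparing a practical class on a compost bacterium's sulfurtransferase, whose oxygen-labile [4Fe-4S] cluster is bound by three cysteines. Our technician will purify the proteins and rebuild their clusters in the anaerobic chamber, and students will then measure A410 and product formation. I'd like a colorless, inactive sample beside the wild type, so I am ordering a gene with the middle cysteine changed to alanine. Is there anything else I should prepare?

Order the triple substitution as your candidate blank. Once reconstituted, a protein missing just one ligand can look normal and remain about two-thirds active. Enzymes differ, so try the singles, doubles and triple before class. Compare each protein's A410/A280 with wild type straight after purification, with air exposure matched, and again after identical reconstitution and desalting. The first reading can expose a defect that rebuilding hides. Check that activity falls as more cysteines go, and that the triple is folded but essentially inactive.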